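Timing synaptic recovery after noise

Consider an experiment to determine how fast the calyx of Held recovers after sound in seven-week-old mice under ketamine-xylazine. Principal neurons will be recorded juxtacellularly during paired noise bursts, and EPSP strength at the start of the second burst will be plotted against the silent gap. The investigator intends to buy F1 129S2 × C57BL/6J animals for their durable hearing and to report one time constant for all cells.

This experiment calls for C57BL/6J mice, which can still hear normally at this age. Hybrid calyces fire spontaneously about twice as fast, near 60 Hz, and sound depresses them too little to give a useful recovery curve.

1. Anesthetize with intraperitoneal ketamine and xylazine (65 and 10 mg/kg), and confirm hearing by auditory brainstem responses.
2. Measure each neuron's firing rate in silence. Allow for only about half falling below 20 Hz.
3. Present 4 s sweeps containing 200 ms of silence, two 400 ms noise bursts (2–40 kHz, 80 dB SPL), and then silence. Use gaps of 40, 80, 160, 320, 640 and 1280 ms.
4. Express strength as the EPSP's maximum rate of rise divided by its pre-sound mean. The average over the first burst's final 50 ms gives the depressed level.
5. Fit strength at second-burst onset against gap with a single exponential, expecting a time constant of roughly 200–250 ms.

Cells below 20 Hz lose about 40% of their strength, whereas pooling all cells gives about 30%. Fit and report the quiet group separately.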